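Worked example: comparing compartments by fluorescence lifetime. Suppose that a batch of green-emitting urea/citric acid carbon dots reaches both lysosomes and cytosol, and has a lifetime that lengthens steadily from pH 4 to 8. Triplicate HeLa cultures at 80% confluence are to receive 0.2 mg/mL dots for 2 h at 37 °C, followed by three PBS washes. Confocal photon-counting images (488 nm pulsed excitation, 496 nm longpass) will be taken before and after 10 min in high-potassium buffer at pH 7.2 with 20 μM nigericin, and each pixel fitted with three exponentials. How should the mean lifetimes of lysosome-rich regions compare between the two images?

We start with dots in lysosomes at roughly pH 4.5 to 5, near the short end of their lifetime range. Nigericin exchanges protons for potassium, pulling these compartments towards 7.2.

Does anything run out before they get there? A lysosome 0.5 µm across holds about 0.07 fL. With buffering of roughly 50 mM per pH unit, we must move about five million protons, or ten thousand per second over ten minutes. Nigericin concentrates in membranes and cycles repeatedly, so 20 µM should manage this within minutes, and the bath supplies effectively unlimited potassium. Continued proton pumping might leave a few tenths of a unit uncorrected, against a shift of over two units.

Could we be timing the cells' own fluorescence? Flavins absorb at 488 nm and emit through this filter. However, they total roughly tens of micromolar and are largely quenched by proteins. Taking a rough particle mass of 10 kDa, we supply 20 µM dots, and endocytosis collects them in the very regions we measure. Even a steady background of 20% would leave about 80% of the intensity-weighted lifetime change. To hide it, autofluorescence would have to dominate the bright puncta, which is unlikely.

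Three exponentials need roughly ten thousand photons or more for stable components, but we only need their weighted mean over a region, which is far less demanding.

We therefore expect lysosome-rich regions to have a longer mean lifetime after nigericin, approaching the cytosolic value. The cytosol, already near pH 7.2, should change little, so the contrast between compartments will shrink.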